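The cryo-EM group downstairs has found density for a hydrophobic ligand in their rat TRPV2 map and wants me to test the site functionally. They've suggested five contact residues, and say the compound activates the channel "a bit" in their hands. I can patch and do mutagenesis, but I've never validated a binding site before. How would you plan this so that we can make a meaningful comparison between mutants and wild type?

I would first turn "a bit" into a large, reproducible signal, because losing a tiny current tells you very little. One route is to test the compound as a potentiator of 2-APB. Cannabidiol, another hydrophobic ligand, activates rat TRPV2 weakly alone but strongly sensitizes it to 2-APB.

If direct responses are small and slow and your rig can heat quickly, also try one agonist-free ramp to about 60 °C, then a concentration series at 42 °C in calcium-free solutions, subtracting the warm baseline. The ramp sensitizes the channel, and warmth helps responses settle. This may not suit your compound, so check in wild type that currents level off with time and concentration.

1. Establish the assay in wild type. For potentiation, record whole-cell at -60 mV and compare compound alone, low 2-APB (try 100 to 500 µM) and both together. Include vehicle, untransfected cells and 10 µM cannabidiol as a positive control. If nothing potentiates, try probenecid as the partner, or fall back on direct responses at a fixed time.
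2. Make two substitutions per residue, usually alanine to remove the contact and something bulky to obstruct the pocket. Add a nearby residue facing away as a control, and use a fluorescently tagged construct.
3. Run a 2-APB curve for every mutant. Test potentiation at equal activation, around each construct's EC10, because a gating shift can otherwise look like lost binding. If using heat, check each mutant's heat threshold and standing current at 42 °C, since both can shift. Nonresponsive mutants are uninformative about the site, though surface biotinylation will reveal trafficking failures.
4. Screen at two compound concentrations, then collect full curves for the best two or three mutants. Keep exposure time and DMSO constant, and normalize to each cell's maximal response. Aim for six to eight cells per condition across three transfections, with wild type on the same days.
5. Compare log EC50 and maximal effect, with confidence intervals. The persuasive result is a rightward shift at several contacts with nearly normal 2-APB responses.

Use a fresh coverslip after each exposure to compound or heat, and clean the lines with ethanol, since hydrophobic ligands linger.

Before ordering primers, ask whether the density is absent from a ligand-free map, as lipids often occupy these pockets. Single mutations can have little effect even at a real site, so keep double mutants in reserve, along with a ligand analogue predicted to lose a key contact.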